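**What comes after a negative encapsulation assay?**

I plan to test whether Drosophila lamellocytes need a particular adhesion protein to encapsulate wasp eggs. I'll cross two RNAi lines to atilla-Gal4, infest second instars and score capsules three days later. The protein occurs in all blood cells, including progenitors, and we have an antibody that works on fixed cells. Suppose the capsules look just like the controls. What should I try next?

**Best answer**

Look at when silencing begins relative to when the cell does its job. If you shut off production shortly before a protein is needed, the copies already made can carry on working, and the gene appears dispensable.

Your lamellocytes form within about two days, from cells that already contain the protein, and atilla-Gal4 comes on only as they differentiate. They could well reach the egg with plenty left. Normal capsules might then persuade you to drop a gene that matters, and more hairpins under that driver would share the handicap.

I'd repeat the crosses with Tep4-Gal4. People think of it as a progenitor line, but it is active in lamellocytes too, and stronger there than atilla-Gal4. Its earlier start probably helps as well, though that benefit hasn't been shown separately.

Use your antibody on a bleed, looking for loss from lamellocytes while neighbouring plasmatocytes stay stained. To confirm that the crosses work, spread cells from a parallel frl, Rac2 or Cdc42 knockdown and look for stellate lamellocytes. WAVE or Arp2/3 knockdown won't visibly change them. Finally, count lamellocytes, because a progenitor defect could also spoil capsules, and retest with a later driver if numbers fall.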